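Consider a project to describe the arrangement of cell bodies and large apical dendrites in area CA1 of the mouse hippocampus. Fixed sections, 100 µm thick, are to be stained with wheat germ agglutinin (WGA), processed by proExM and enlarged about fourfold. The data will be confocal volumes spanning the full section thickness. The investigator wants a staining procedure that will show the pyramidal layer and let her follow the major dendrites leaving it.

The obvious procedure is to apply fluorescent WGA and anchor it with Acryloyl-X (AcX). In expanded mouse brain, however, WGA signal is poorly retained this way. The loss adds to the 64-fold dilution caused by expansion, and neither bright initial staining nor retention figures for antibodies predict the final image.

A brighter result comes from using streptavidin acrylamide, which carries its own gel anchors, and adding the dye afterward.

1. Permeabilize the sections mildly. Stain with 16.7 µg/mL biotinylated WGA for 20 hours at room temperature, then wash.
2. Incubate with 20 µg/mL streptavidin acrylamide for 20 hours at room temperature, then wash. Exclude free biotin, which would fill the sites the dye needs.
3. Anchor the tissue proteins with AcX. Form the gel, digest and wash.
4. Incubate overnight with a biotin-coupled dye, such as 6 µg/mL ATTO643 biotin.
5. Wash and expand.

This takes two extra incubations. The size of the gain is not established, and results differ between laboratories, so confirm both the loss and the improvement locally. Expand three adjacent sections: one with the usual WGA stain, one with the procedure above, and one with that procedure minus WGA. The last reveals endogenous biotin and nonspecific binding. Image them at matched settings.

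Examine signal against depth as well. Dye-conjugated WGA reaches only a few tens of micrometers into mildly permeabilized, unexpanded tissue, so the center needs checking with this procedure too. If it is dim, thinner sections or longer incubations are worth trying first. The method shows tissue architecture, but evidence for tracing major dendrites is limited, so try following some in the pilot volumes.

Keep the usual stain if it shows the required structures. If both stains are dim, check staining and penetration before gelation. If the usual stain is dim and the streptavidin section is clearly brighter than both it and the control, adopt the streptavidin procedure.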